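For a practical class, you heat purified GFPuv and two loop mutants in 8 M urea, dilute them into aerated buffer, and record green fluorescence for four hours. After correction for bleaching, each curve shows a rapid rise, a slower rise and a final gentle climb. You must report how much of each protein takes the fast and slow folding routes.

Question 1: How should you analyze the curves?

Fit the final climb separately, using three exponentials, and compare its rate with each variant's maturation rate. Measure that by denaturing with 5 mM dithionite and diluting into aerated, dithionite-free buffer.

Question 2: Why might that climb not be folding?

Preparations apparently contain immature protein that refolds and then matures, typically giving 10–20% of recovery, near 0.02 min⁻¹ for GFP. Removing oxygen tests this inference.

Question 3: What do you report if the rates match?

Report folding fractions from the two faster amplitudes, A1/(A1 + A2) and A2/(A1 + A2), and list maturation separately.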